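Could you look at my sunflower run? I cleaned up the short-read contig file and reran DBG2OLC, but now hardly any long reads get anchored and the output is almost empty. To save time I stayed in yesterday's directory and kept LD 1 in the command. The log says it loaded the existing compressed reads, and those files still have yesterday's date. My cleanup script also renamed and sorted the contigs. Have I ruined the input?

Almost certainly not. The problem is LD 1, which tells DBG2OLC to load the compressed reads from the previous run instead of recomputing them. Those files describe each long read as a list of yesterday's contigs, and your cleanup changed which contig each identifier refers to. The log message and the old dates both fit, and your raw long reads are untouched.

Here is how I'd rerun it:

1. Make a new, empty directory and link in only the cleaned contigs and the original long reads. Keep yesterday's directory, but treat its assembly outputs as unreliable, because today's run may have overwritten them.

2. Run seqkit stats on the cleaned contigs, and on the original file if you still have it. The count and total length should differ only by what you meant to remove, and the new names should be unique.

3. Run the same command with LD 0, leaving the other settings alone so that you can compare the results. It will take longer because the reads have to be anchored again.

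4. Check that the log shows the long reads being processed, that the compressed read files have new dates, and that the number anchored is close to yesterday's, allowing for what you filtered.

5. Use this same cleaned contig file at the consensus step, together with the new backbone and consensus information files, so that the names all agree.

If anchoring is still poor after a fresh run, the cleanup probably removed too many useful contigs or damaged the FASTA. Run the original and cleaned sets against the same small subset of long reads, each in its own directory with LD 0, and compare anchoring only, since a subset won't assemble. If only the original works, relax your filters or check the script.

You can still use LD 1 to save time when tuning overlap settings such as MinOverlap and AdaptiveTh. Go back to LD 0 whenever the contigs, long reads or k change.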